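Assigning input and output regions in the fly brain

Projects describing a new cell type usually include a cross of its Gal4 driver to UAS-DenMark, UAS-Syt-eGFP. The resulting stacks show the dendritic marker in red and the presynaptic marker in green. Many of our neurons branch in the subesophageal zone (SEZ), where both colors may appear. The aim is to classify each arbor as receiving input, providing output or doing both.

Always image reporter-only brains before calling SEZ puncta output. This reporter can give aberrant green staining there, making dendrites look mixed even with sparse drivers and consistent replicates.

1. Cross the same stock to Gal4-free flies and process the progeny identically, alongside your samples. This exposes unwanted GFP expression, which omitting the primary antibody cannot do.
2. Review unrelated drivers crossed to this stock, because a shared green pattern suggests background.
3. Map the cells with a membrane marker, ideally in single-cell clones. Inspect individual sections, since projections create false overlaps.
4. In every region, score only puncta on those branches that clearly exceed the control range. This preserves real terminals lying amid background.
5. Resolve ambiguity with tagged Bruchpilot-short and a matching driverless control, because it supplies independent evidence.
6. While controls are pending, report the main polarity and explain why SEZ puncta were left uninterpreted, since local output is neither shown nor excluded.

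This precaution rests on one laboratory's unquantified observation. It does not apply to a stock whose controls show an empty SEZ.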